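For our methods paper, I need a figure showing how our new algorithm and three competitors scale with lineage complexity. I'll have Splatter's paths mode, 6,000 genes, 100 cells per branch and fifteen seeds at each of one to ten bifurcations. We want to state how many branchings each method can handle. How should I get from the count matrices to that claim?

The horizontal axis is supposed to vary one thing. But asking a generator for a more elaborate object doesn't ensure that it delivers one faithfully. If its mistakes pile up with elaboration, any falling curve mixes the limits of the tool with the limits of the test.

For me, those mistakes would be branches that are remote in the lineage but adjacent in expression. I'd put the breaking point too early for any method that follows such contacts. If ours happens to tolerate them, I'd publish a lead that could vanish on cleanly separated lineages.

Splatter's paths trees do develop more of these short-circuits as bifurcations increase, and methods pay unequally for them, so geometry comes before scores. I'll count the share of nearest-neighbour edges between branches with no common branchpoint, before and after embedding. Since that index hasn't been validated, I'll also look for folds in plots coloured by true branch. Next I'll plot it against bifurcations, and plot accuracy against it within each level.

Only levels with few short-circuits go in the main figure. That might leave about four, but the evidence is thin and my diagnostics must set the cutoff. Then I'll repeat everything in PROSSTT, again with 100 cells per branch, and claim only what holds on well-separated trees from both.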